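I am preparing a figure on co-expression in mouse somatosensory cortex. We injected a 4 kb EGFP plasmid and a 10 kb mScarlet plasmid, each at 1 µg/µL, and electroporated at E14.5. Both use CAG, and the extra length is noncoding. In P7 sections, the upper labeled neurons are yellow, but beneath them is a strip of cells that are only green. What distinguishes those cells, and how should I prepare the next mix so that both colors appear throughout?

The green-only cells are probably earlier-born neurons that only your small plasmid reached. The most useful change is to make the two plasmids the same length.

Your mix does contain fewer red copies, but if these simply diluted out over divisions, red would be confined to early-born, deep neurons. You see the reverse. The tissue probably sieves DNA as a gel does, letting the 4 kb plasmid reach older cells already moving away from the ventricle. The 10 kb plasmid stays near the ventricular surface, where cells produce later-born neurons that migrate past the others.

1. Remove the extra sequence from the red plasmid, or pad the green one to 10 kb with inert DNA.
2. Run both preparations uncut on a gel and confirm that they are similarly supercoiled, since relaxed DNA moves more slowly. Handle the stocks cold.
3. Make mass concentration proportional to length, keeping the total at or below about 4 µg/µL. Use 1 µg/µL each for the matched pair. Also run the original pair at 1 µg/µL green and 2.5 µg/µL red, expecting its offset to persist despite equal molarity.
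4. At P7, measure the distance from the pia to every labeled soma. Compare the color groups within each brain and use animals as replicates, because field strength and embryo age vary. A mismatched pair typically gives broadly overlapping bands in layers 2/3, with means a few tens of micrometers apart.
5. Confirm that the matched pair co-expresses without an offset.
6. Swap the fluorophores in the original pair. Deep cells are generally dimmer, so a weak red signal could mimic your pattern. If mobility is responsible, the deep strip will now be red.

This explanation rests on few animals, and penetration is inferred from expression. The evidence for length is stronger than that for supercoiling. No formula converts kilobases into micrometers, so use this pilot to measure the offset for your pair.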